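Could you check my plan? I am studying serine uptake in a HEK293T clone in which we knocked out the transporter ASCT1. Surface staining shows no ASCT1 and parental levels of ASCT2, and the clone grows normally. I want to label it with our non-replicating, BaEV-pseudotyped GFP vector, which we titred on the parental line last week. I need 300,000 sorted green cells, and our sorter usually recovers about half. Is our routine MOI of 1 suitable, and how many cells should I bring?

Your routine dose is suitable. Trouble with the BaEV envelope arises when human cells lose ASCT2 and must rely on ASCT1. Human ASCT1 supports cell fusion well but admits vector so poorly that the effective titre can fall a thousandfold or more. Your clone has normal ASCT2, the receptor that accounts for nearly all of the titre you measured, so that titre should carry over.

1. Count the cells and calculate the vector volume as cell number × MOI ÷ titre. Keep the medium volume and exposure time that you used for titration.
2. Leave one well untransduced to set the GFP gate.
3. Expect a positive fraction of about f = 1 − exp(−1), or 63%, and read it after about three days.
4. Calculate the sorter input as yield ÷ (f × recovery). Here, 300,000 ÷ (0.63 × 0.5) is about 950,000 cells.

Bring 1.5 million to cover ordinary handling losses and variation between clones. You have no reason to change the envelope or run a special dose series.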